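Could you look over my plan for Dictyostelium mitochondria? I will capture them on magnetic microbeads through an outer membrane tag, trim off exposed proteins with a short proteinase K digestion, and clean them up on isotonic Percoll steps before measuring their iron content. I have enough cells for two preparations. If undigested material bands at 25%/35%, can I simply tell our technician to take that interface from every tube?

Find the digested band before fixing that instruction. In Acanthamoeba castellanii, brief proteinase K treatment moves bead-purified mitochondria from 25%/35% down to 35%/50%, with both membranes still looking intact by electron microscopy. Your technician would miss most of a band that behaved this way. The shift isn't established for Dictyostelium, so spend your first preparation checking.

1. Divide it in two. Digest one half and leave the enzyme out of the other, keeping warming, buffers and spins identical.
2. Pour matched gradients with 2 mL of 50% Percoll at the bottom, then 2 mL of 35% and 4 mL of 25%, all in 0.28 M sucrose. The bottom layer is there to catch a denser band.
3. Spin in swinging buckets at about 42,000 g for 60 minutes at 4 °C.
4. Note where the bands lie before pipetting, then recover both interfaces separately and assay a matrix marker in each.

For the iron measurements, have your technician collect whichever interface holds most of the marker in the digested half.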